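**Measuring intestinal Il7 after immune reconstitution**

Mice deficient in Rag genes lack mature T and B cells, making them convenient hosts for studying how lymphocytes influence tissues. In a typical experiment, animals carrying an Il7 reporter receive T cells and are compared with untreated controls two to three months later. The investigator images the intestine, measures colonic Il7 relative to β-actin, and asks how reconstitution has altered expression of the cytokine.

Although the assays might seem interchangeable, they obey different relationships:

- Light ≈ constant × producer number × promoter activity per producer.
- Normalized mRNA ≈ producer fraction × transcripts per producer ÷ mean reference transcripts per cell.

Epithelial loss reduces light directly. It has much less effect on normalized mRNA, because the epithelium contributes much of the reference RNA as well as the target. If producer number hypothetically fell to 40% while expression rose 1.5-fold, light would fall to 60%, yet qPCR could show up to a 1.5-fold increase.

A sound analysis has five stages.

1. **Quantify the producers.** Record crypt height, producers per crypt and the Ki67-positive fraction. Excess IL-7 causes hyperplasia, which T cells reverse by roughly eight to twelve weeks, so the organ should dim.
2. **Assess expression separately.** Lymphopenic mice have plentiful IL-7 protein but repressed Il7 mRNA. Consumption by T cells apparently relieves this receptor-dependent repression, modestly raising Il7/β-actin.
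3. **Remove the host receptor.** Rag-deficient mice without the IL-7 receptor should lack hyperplasia and have elevated Il7 mRNA that transfer does not alter. Receptor-competent recipients should approach that level.
4. **Distinguish consumption from activation.** Receptor-deficient T cells, with engraftment verified, should fail to reverse hyperplasia. Mice bearing only naive T cells of irrelevant specificity should resemble reconstituted animals, arguing against inflammatory induction.
5. **Reconcile the measurements.** At a single time point, divide the fold change in excised-colon light by that in producer number. The quotient should shift in the same direction as qPCR.

Effects should be smaller in the small intestine and in germ-free or antibiotic-treated animals, which have less hyperplasia. The prediction may fail when rare producers are selectively lost or colitis adds leukocyte RNA. Neither assay reports available protein, and demonstrating increased transcription requires nascent RNA from sorted producers. Since imaging evidence is limited and laboratories disagree, investigators should establish the direction and size of each effect themselves.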